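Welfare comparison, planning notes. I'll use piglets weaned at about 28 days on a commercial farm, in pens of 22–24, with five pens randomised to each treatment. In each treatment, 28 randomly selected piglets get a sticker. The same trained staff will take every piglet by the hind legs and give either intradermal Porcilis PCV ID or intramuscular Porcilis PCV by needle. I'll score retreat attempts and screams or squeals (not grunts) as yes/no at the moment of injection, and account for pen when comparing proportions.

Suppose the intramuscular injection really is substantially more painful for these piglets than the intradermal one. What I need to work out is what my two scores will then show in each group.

A yes/no score records whether a piglet reacts strongly enough to cross a threshold. Each group's proportion will therefore include some reactions to being held, plus those provoked by the injection. Screams and attempts to pull away are typical responses to sudden pain, while excluding grunts removes much of the ordinary noise.

Could lifting by the hind legs hide the difference? The staff and hold are the same, so handling should not favour either route. To erase a substantial difference, it would have to make nearly every piglet scream and pull away at the very moment of injection. Some will protest when grabbed, but piglets of this age often hang fairly quietly during a brief, practised hold, and I am scoring the injection itself rather than the catch. That should leave room for a painful needle to provoke additional reactions.

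I therefore expect both scores to be higher in the intramuscular group, with more piglets attempting to retreat and more screaming or squealing. The intradermal group should show lower proportions, though probably not zero, and some intramuscular piglets will not react. With 28 animals across five pens per treatment, a gap of very roughly 35–40 percentage points should usually be detectable, while a smaller one will be less certain. I will report both proportions and their pen-adjusted difference for each score, reading a clear intramuscular excess as greater immediate aversion to that injection.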